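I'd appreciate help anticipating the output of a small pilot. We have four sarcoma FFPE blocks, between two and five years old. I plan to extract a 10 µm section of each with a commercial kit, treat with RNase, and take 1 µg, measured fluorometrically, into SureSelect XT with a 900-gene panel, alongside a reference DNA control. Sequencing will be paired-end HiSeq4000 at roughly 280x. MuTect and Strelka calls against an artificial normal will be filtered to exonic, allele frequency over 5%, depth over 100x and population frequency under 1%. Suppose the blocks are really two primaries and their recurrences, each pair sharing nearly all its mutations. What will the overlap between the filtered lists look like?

Let's sort each list into somatic mutations, inherited variants and fixation artefacts, and ask which will repeat within a pair. A 900-gene panel covers roughly 3 Mb of coding sequence, so a typical sarcoma might contribute roughly 3–10 somatic mutations. By assumption these are nearly all shared, and at 280x we should recover clonal ones in both blocks unless tumour content is low.

Damage would not cancel between blocks, because each has its own fixation history and its deaminated cytosines fall at different positions. Could that, or the way the kit recovers damaged DNA, dominate the lists? We are using one kit throughout, and 1 µg of double-stranded DNA represents roughly 300,000 haploid genomes. Even if only a small fraction becomes library, we sample many independent molecules per site. Passing 5% at 280x takes about 15 variant reads, whereas random lesions usually contribute one or two. Blocks two to five years old should therefore add few surviving artefacts. High duplication with many C-to-T calls just above 5% would flag an exception, which an unfixed reference control could not reveal.

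Next, the artificial normal does not subtract each patient's own rare inherited variants, and the 1% population filter lets them through. We might retain roughly 30–60 per patient, probably outnumbering the somatic mutations. These will appear in both members of a pair and seldom in the other patient, so they reinforce the pairing.

We should therefore see two clear pairs, each sharing most of its filtered variants, roughly 80–90% or more, with little overlap between patients beyond recurrent technical calls. Unshared calls should cluster near the frequency and depth cutoffs. Much of the overlap will be germline, so it identifies blocks from the same patient, and we would need matched normal DNA to say how much of it is shared somatic mutation.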